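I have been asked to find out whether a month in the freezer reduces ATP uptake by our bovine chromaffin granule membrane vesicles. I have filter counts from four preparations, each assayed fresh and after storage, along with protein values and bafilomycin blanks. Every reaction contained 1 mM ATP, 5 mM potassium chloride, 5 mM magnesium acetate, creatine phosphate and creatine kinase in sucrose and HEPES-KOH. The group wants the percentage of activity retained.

The chloride concentration that gives the most uptake in these vesicles increases with ATP. That causes trouble when samples with different ATP levels share a buffer, because they sit at different places relative to their peaks. In that case I would titrate chloride at each level, remembering that an excess shuts down transport while leaving most of the membrane potential.

Here, though, every tube had 1 mM ATP, held steady by regeneration. There is no ATP difference to move the optimum, and 5 mM chloride suits that concentration. I also see no added sulfate, phosphate or phosphoenolpyruvate, any of which would have depressed uptake. The ordinary paired comparison is right, and I need no new titration.

I will subtract each bafilomycin blank, convert counts to ATP using that day's specific activity, and divide by protein and incubation time. Then I will calculate 100 × stored rate / fresh rate for each preparation. I will report the four percentages with their mean and confidence interval, together with the assay conditions.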